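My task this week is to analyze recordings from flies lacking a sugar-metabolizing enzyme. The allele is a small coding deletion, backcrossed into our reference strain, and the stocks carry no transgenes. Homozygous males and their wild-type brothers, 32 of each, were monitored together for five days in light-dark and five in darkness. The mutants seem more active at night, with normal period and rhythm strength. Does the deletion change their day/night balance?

These flies carry a deletion and no transgenes, so nothing is being driven in their clock cells. A day/night shift with normal rhythms would worry me in a tim-Gal4 overexpression experiment, where even an unrelated protein can produce one and parental controls cannot reveal it. There I would need driven lacZ and luciferase for comparison. Here there is no expression burden for them to match, and the wild-type brothers are the right control.

I'll do the ordinary analysis. After excluding dead flies, I'll calculate (D − N)/(D + N) for each male from his mean day and night activity. I'll handle light-dark and darkness separately, using subjective day and night for the latter, and compare the two genotypes with Welch's t-test if the distributions look reasonable. I'll report the difference with its confidence interval and plot D and N to see whether nights really are busier.

If the difference holds, I'll report that the deletion mutants divide their activity differently from their brothers. The recordings I already have can answer that.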